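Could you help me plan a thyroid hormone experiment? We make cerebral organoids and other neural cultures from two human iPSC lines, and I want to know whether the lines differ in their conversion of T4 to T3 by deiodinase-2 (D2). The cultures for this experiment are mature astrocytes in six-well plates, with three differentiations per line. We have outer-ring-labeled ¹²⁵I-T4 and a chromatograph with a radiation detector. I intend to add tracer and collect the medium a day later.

Collecting medium suits these cultures. It can give a false negative in young, precursor-rich organoids, which may contain active D2 yet release no detectable T3, and those need to be assayed as sonicates. You have mature astrocytes, which export the T3 they make, so go ahead as planned.

1. Purify the tracer on LH-20 on the day of use to remove free iodide.
2. Match the lines for culture age and density, and assign several wells from each differentiation.
3. Give every well the same volume of medium, with identical tracer and total T4 concentrations. Keep serum or albumin constant, since binding proteins change how much T4 reaches the cells.
4. Put the same medium into cell-free wells as blanks.
5. Incubate at 37°C and collect at 24 hours. In the first run, collect extra wells earlier to confirm that T3 accumulates linearly. Shorten the incubation if it levels off or T4 consumption reaches 20%.
6. Mix each sample with two volumes of cold methanol and centrifuge. Dilute the supernatant with 20 mM ammonium acetate and inject it, identifying peaks against standards.
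7. Wash and lyse the cells, then measure the protein in each well.

Calculate T3 release as 2 × blank-subtracted fraction of counts in T3 × total pmol T4 in the well ÷ (mg protein × hours). The doubling is needed because half of the label from converted T4 ends up as iodide.

Average the wells within each differentiation, which gives you three independent values per line. Report these as net T3 release by living astrocytes, since uptake and export contribute along with D2 itself.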